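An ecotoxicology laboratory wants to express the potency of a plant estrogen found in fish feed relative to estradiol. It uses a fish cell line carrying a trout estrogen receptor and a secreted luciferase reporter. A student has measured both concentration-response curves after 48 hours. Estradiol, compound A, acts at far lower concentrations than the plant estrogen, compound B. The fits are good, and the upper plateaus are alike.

**Question 1. Why is dividing the two EC50 values insufficient?**

The medium holds reporter made throughout the exposure. If one agonist is slower, its apparent potency may continue to improve once the other's has almost stabilized. A short exposure then flatters the fast compound, and a long one flatters the slow compound. Nothing about the quality of a 48-hour fit reveals this. With only these data, the student must state the time and warn that the gap could be very different at others.

**Question 2. What should the student measure and calculate?**

Above all, she needs full curves at more than one time under identical conditions, perhaps starting with 16 and 48 hours. The dilutions should accommodate a 100-fold movement, and the early signal must define both plateaus.

At each time she calculates R(t) = EC50_B(t) / EC50_A(t), and for each compound, S = EC50(early) / EC50(late). It follows that R(late) / R(early) = S_A / S_B. She computes log(S_A / S_B) for each independent experiment and tests whether the mean differs from zero. If it does, she adds exposure times to learn whether R flattens out.

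She also checks onset with an upstream marker, such as receptor occupancy at the reporter promoter normalized to input, over the first several hours. She uses each compound's EC80 and records the exposure time that defined it. Equal molar doses would confuse speed with strength of stimulation.

**Question 3. What may she conclude?**

If the shifts are alike, one relative potency describes the tested period. If they differ, she lists each ratio with its exposure time and calls none the true value. A lag would not identify a mechanism, since a very dilute ligand may merely take longer to bind or build up in cells. Evidence on the size of these shifts is sparse, so she must measure them in her cells and cannot borrow a correction factor.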